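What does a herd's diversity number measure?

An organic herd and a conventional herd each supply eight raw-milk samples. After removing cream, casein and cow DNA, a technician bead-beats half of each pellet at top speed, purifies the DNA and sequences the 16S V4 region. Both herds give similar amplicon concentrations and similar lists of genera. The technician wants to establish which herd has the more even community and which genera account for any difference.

A cell contributes reads only if its DNA is released and recovered. For any two genera, other biases aside, it follows that

observed ratio = true ratio × ratio of recovered fractions.

A genus recovered half as efficiently therefore looks half as abundant relative to its neighbour. It stays on the genus list, and PCR still finds ample template, but effective diversity, exp(−Σ p ln p) for proportions p, changes. With beating alone, Staphylococcus and Streptococcus tend to lose out and diversity drops. The distortion depends on composition, so it need not cancel between herds.

To bring the last factor nearer one, weaken the walls first. Treat the remaining halves with lysozyme and mutanolysin at 37 °C, and afterwards with proteinase K at 55 °C. Thirty minutes per stage is enough. Follow with ten minutes at 70 °C, beating and column cleanup.

That factor is measurable only when true ratios are known. Accordingly, let a whole-cell reference containing both genera, Corynebacterium and Gram-negatives decide between mild and top-speed beating, as either may prove more accurate. Experience elsewhere is inconsistent, so test the enzymes' benefit on replicate milk portions too.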